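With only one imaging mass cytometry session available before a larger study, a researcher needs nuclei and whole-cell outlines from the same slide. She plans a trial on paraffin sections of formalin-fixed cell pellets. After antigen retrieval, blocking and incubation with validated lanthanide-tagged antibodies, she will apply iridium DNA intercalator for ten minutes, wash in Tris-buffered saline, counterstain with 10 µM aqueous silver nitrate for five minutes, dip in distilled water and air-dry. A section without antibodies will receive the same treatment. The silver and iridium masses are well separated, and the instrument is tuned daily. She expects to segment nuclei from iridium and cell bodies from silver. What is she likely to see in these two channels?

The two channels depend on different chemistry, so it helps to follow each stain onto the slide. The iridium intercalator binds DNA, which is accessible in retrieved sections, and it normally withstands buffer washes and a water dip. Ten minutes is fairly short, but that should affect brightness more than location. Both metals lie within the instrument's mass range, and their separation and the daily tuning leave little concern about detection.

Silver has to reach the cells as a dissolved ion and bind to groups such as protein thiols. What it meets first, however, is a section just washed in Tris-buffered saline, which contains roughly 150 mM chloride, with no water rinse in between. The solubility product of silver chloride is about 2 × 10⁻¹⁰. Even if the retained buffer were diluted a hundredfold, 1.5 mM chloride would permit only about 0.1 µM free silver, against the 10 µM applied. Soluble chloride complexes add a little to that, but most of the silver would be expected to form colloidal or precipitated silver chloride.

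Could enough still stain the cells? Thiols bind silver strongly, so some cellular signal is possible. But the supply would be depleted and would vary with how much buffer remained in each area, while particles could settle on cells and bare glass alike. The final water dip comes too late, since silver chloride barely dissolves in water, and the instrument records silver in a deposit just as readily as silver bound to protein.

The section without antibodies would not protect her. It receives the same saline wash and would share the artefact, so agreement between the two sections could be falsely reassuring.

If solids can form on the section, however, it matters whether they contain only silver. The intercalator was applied just one wash earlier, and any loosely held iridium is present when the silver arrives. A deposit that captured it would appear in the nuclear channel too, however well the instrument separates the masses.

No solubility calculation can settle whether that happens. It has been found experimentally that these two stains can precipitate together as flakes carrying both metals, even with silver this dilute. The extent and mechanism are poorly characterised, so chloride remains only a possible contributor, and an extra water rinse cannot be relied on to prevent it. Whole cells also tend to take up silver regardless, which can make the preparation look successful.

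She is therefore likely to see nuclei and cell bodies with flakes superimposed in both channels, adding false nuclear objects and a spurious correlation between the metals. The telltale sign would be iridium spots that coincide with bright silver but lack an independent nuclear marker such as histone H3.

She should omit the silver nitrate and go from the saline wash to the water dip and drying. Iridium can then supply the nuclei, while a composite of cytoplasmic and membrane antibody channels supplies the outlines.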